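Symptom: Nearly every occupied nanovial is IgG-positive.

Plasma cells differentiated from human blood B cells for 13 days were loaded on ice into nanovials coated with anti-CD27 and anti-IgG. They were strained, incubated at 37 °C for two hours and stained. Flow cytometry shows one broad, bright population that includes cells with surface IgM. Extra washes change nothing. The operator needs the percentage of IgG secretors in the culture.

The likely cause is IgG released during loading. Ice does not stop all release, and antibody captured on a neighbor's nanovial will not wash off. Repeat the run, adding unconjugated anti-IgG to the cells at about 25 µg/mL before combining them with nanovials. Keep it present throughout cold loading, then rinse it away before warming so it cannot compete for the true signal. Cut secretion to 30 minutes, since two hours can saturate the particles. The dose is a starting point, so confirm that IgM cells dim while strong secretors stay bright.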